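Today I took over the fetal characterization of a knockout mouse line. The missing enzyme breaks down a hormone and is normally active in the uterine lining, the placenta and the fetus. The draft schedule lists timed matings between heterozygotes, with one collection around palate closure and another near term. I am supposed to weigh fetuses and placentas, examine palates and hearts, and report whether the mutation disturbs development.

What would I conclude if all three genotypes looked alike? Either nothing happened, or something happened to the whole litter. With a mutant mother and mutant neighbors, even wild types could be delayed or malformed, and this schedule cannot tell me which explanation holds.

I need wild-type × wild-type pairs mated in the same weeks for both collections, drawn from this colony and matched for age and parity. Their fetuses will remain a separate fourth group.

Subtracting wild-type littermates from nulls gives me the fetal genotype effect. Subtracting the fourth group from wild-type littermates gives me the shared effect. Adding those differences gives the full departure from normal.

I will choose dam numbers from pilot between-litter variance and fit each age separately, using cross, genotype, sex, litter size and a random litter term. I will score defects blind and plot them against weight, because an open palate in a small fetus may close by term.

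If the wild-type groups differ, I will check mating times and litter sizes, then report both baselines. That difference alone would not prove a hormonal cause.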